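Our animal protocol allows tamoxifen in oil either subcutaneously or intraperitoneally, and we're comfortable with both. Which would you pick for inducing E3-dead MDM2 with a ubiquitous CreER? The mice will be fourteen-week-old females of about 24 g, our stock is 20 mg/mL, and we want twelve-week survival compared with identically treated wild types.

You are making animals overreact to stress and then scoring their health, so any stress of delivery becomes part of the experiment. Injury that needs both the mutation and the procedure never appears in controls, and so passes for an effect of the mutation alone.

With this allele, intraperitoneal dosing can damage the intestine badly enough to force euthanasia, probably because the bolus irritates it while p53 is rising. You would score a survivable genotype as lethal. On the limited evidence available, equal subcutaneous doses spare the gut and recombine just about as well.

Go under the skin, then. Give 150 µL (3 mg) on the first day and 100 µL (2 mg) on each of the next three, at different sites on the back. Try a few animals first, weighing daily, and verify allele switching and p53 accumulation so that survival can't be put down to weak induction.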